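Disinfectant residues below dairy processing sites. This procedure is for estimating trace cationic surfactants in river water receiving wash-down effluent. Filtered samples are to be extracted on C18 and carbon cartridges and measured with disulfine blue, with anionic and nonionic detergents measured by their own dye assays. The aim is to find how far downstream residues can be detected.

1. Collect each cartridge's eluate in its own vial. Combining them before drying lowers readings for all three classes in some estuarine water, and can make cationics undetectable. Whether river water behaves alike is unknown, but a false absence would shorten the apparent plume.
2. Dry the eluates separately and redissolve each in about 4 mL of water, which is enough for three assays.
3. From each, assay 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Neither cartridge holds one class exclusively.
4. Subtract each cartridge's procedural blank, then add the results by class. Uncorrected sums can count background twice.
5. Report cationics as lower bounds wherever anionics appear, because masking can persist within an extract.
6. If you want to halve the assays, extract two identical sets of replicates and blanks. Pool one set before drying, and redissolve all extracts in equal volumes. Allow pooling for that river and concentration range only if the blank-corrected pooled and summed results are detectable and agree for every class required. Until then, use two vials per sample.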